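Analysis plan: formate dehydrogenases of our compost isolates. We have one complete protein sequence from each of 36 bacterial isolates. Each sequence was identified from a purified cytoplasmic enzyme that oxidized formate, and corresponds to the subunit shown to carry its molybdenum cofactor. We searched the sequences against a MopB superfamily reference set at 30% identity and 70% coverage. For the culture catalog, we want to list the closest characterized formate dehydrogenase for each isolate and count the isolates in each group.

Assign each sequence to its highest-scoring characterized formate dehydrogenase, then count the isolates in each group and divide by 36. Best matches inflate enzyme counts when similarity is the only evidence, because the complex I subunit NuoG shares the fold without the cofactor. Every hit then needs checking for the metal-binding cysteine or selenocysteine. Our sequences come from active enzymes and from subunits known to carry molybdenum, so cofactor-less relatives are not among them. We will report the matches directly, with identity and coverage.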